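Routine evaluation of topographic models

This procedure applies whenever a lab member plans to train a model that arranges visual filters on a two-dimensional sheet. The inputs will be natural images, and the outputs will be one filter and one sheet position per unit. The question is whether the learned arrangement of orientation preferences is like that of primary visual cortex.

1. Obtain centers and orientations from Gabor fits. Exclude normalized mean absolute errors over 12.5% to keep estimates trustworthy.
2. Before claiming any likeness, display each unit at its receptive-field center beside the sheet, using cyclic 180° colors and no smoothing. Standard topographic ICA loses its domains in this view, which its sheet never reveals. Other models need checking individually.
3. Repeatedly reassign orientations among the fixed centers, to see whether visual-space neighbors agree more than chance allows.
4. Run that test on a synthetic map with V1-like domain size and scatter at your unit density, because the procedure is not sure to give an answer. Sparse samples may hide real domains. It also neither repairs scrambling nor explains it. Missing global retinotopy is the leading suspect, but imposing retinotopy is an unproven fix.
5. Never discard a model on scrambling alone, as cortex itself isn't established to pass.
6. Record "undetermined" if the synthetic map doesn't clearly outperform its reassignments. Otherwise, proceed to V1 spacing and pinwheel comparisons when the model clusters about as strongly, and stop treating the sheet as cortex when it clusters far less.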